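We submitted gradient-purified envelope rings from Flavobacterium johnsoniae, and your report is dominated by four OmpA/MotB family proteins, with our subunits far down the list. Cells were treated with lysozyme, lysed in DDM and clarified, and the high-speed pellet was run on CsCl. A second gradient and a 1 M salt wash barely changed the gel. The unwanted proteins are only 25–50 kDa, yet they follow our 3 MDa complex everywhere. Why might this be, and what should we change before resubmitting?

The likeliest cause is incompletely digested peptidoglycan. OmpA/MotB domains bind it, so small proteins can ride on wall fragments that pellet and band with your rings, and survive high salt. Lysozyme can have poor access to the wall in intact cells, even when they round up or lyse. I'd consider these causes in order:

1. Wall fragments remain. Digest after DDM lysis, when the wall is exposed. Resuspend the high-speed pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Incubate for 15 minutes at 37 °C, then pellet again to leave the freed proteins in the supernatant. If release is incomplete, try lysozyme plus about 100 U/mL mutanolysin for one to two hours at 30 to 37 °C, near pH 7. Go longer and cooler if the rings suffer.

2. Outer membrane patches survived the DDM. Look for vesicles by negative stain, and try 1% LDAO or Zwittergent 3-14, checking that the rings survive.

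3. The proteins really bind your complex. Consider this if they still track the rings after both treatments.

The wall explanation is still an inference, so compare untreated, enzyme-treated and detergent-treated aliquots, spinning each at 100,000 g for an hour and running supernatants and pellets on a gel. The right treatment releases the 25 to 50 kDa bands while the rings still pellet.

Scale that up and finish with your CsCl gradient, or a 10 to 40% sucrose gradient or Superose 6 to separate by size. Resubmit once those bands have faded, with a neighbouring fraction as a control. If you only need subunit identities, excised gel bands may suffice.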